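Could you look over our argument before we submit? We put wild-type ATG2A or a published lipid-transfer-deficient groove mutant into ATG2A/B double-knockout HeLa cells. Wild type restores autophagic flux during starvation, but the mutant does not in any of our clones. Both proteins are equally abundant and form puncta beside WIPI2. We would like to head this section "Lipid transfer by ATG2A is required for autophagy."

That heading needs one more control. ATG2A also tethers membranes, and your mutant could reach those puncta without capturing the second membrane. Several transfer mutants reportedly tether poorly. The evidence is one unquantified in vitro observation, so check yours.

1. Look for tethering measurements on your exact mutant under relevant conditions.
2. If none exist, purify both proteins and measure capture of fluorescent liposomes by bead-bound membranes. Titrate the protein, because saturation can hide a defect, and include a no-protein control.
3. Measure transfer with matching lipids, vesicle sizes and partners such as WIPI4. This cannot replace step 2, since weak tethering also slows transfer.

If tethering survives while transfer is lost, keep your heading. If tethering is impaired or untested, extra clones will not separate the explanations. Write instead: "The mutant failed to restore flux despite normal expression and localisation, so these residues serve a function beyond targeting. This is consistent with a requirement for lipid transfer, although impaired tethering cannot be excluded."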